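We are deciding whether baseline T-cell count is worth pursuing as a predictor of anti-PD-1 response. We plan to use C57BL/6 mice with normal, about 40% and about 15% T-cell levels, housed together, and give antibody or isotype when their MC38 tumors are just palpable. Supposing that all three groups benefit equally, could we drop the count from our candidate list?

You would be evaluating a predictor under conditions that nearly every subject may be able to pass. If the requirement for success lies below the lowest level tested, the outcome is flat across levels, even for a quantity that becomes decisive when the requirement rises.

Your lowest group still has functional T cells, and these can apparently handle a very small MC38 tumor once PD-1 is blocked. Equal benefit would show only that 15% suffices in that setting. Dropping the count could cost you a useful predictor for advanced tumors.

Before deciding, try anti-PD-1 alone against isotype in all three hosts at several starting volumes, including 100–200 mm³. Findings on larger MC38 are inconsistent across laboratories, so see whether your normal mice respond. If they don't, that comparison says nothing about the count either.

In that event, pilot 12 Gy of local radiation and 4 mg/kg cisplatin at 100–150 mm³ in all arms, with antibody or isotype on days 2, 5 and 8. Limited evidence suggests that normal and mildly lymphopenic mice then benefit, while severely lymphopenic mice do not. Keep the count on your list until you have tested it in such a demanding setting, with responding controls.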